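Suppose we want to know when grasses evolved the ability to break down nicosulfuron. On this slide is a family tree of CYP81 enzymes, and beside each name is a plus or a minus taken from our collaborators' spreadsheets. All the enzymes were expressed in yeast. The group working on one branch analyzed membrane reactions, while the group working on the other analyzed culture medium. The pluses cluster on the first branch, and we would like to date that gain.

A plus from culture medium arises only when herbicide enters the yeast, gets oxidized, and comes back out. Nicosulfuron probably enters poorly, so active enzymes can score minus, and our tree may merely map assay choice. Before dating anything, retest both branches in microsomes with 200 µM nicosulfuron and 1 mM NADPH. Require product above empty-vector and no-NADPH controls, and trust minuses only when maize CYP81A9 converts nicosulfuron alongside them. Microsomes can miss other herbicides, including clodinafop, so for unvalidated substrates, follow blanks with 24-hour feeding against empty-vector cultures.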